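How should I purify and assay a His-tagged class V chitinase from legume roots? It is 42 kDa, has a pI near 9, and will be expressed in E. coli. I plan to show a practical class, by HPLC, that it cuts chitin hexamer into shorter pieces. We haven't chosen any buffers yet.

Best answer: The obvious choice is the family's customary method, so consider whether your case falls within its range. Defaults penalise candidates that they don't suit, much as the customary length of DNA around training genes lowers one gene-finding program's accuracy while sparing another's.

With basic chitinases, that can happen on Nod factors, the signals made by rhizobia. An enzyme can seem inactive on them after routine treatment, yet cleave them when extracted at pH 7.5, promptly mixed with glycerol, neutralised and diluted fresh, undialysed, into a pH 7 assay.

Your substrate, however, is a chitin oligomer, which even that enzyme cuts under customary conditions. Extract at pH 8, purify on nickel resin, and assay in acetate at pH 5 beside the usual empty-vector control.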